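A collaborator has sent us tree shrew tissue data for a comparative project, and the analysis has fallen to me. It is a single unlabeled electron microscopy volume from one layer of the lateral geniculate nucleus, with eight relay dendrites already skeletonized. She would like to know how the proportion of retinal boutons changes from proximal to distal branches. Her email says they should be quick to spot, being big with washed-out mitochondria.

Appearance will give me candidates, but it won't establish their origin. Interneuron dendrites form terminals, the F2 boutons, that can be just as big and have pale or ambiguous mitochondria. I may not resolve their flattened vesicles or symmetric synapses. If they cluster on certain branches, I could report a false retinal gradient.

I'll begin by rating each bouton's mitochondria over consecutive sections as pale, dark, ambiguous or absent. I won't set a minimum size, since that could lose something like a third of the pale boutons. Those lacking mitochondria stay in my total, and I'll look along their parent axons, where I expect mostly dark ones.

Most of my time belongs to the next two checks. I'll go over the whole surface of every pale or ambiguous bouton, and if it both receives and makes synapses, it is F2 regardless of shade. Then I'll follow the remaining candidates toward their parents. A dendrite with presynaptic sites points to an interneuron, and an axon whose mitochondria stay pale supports a retinal call. Anything unclear or cut off by the volume's edge is unresolved.

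With N boutons overall, R passing and U unresolved, I'll send her a putative retinal fraction of R/N to (R+U)/N, explaining that this covers only classification uncertainty. I'll add how many pale boutons turned out to be F2, and split the results by branch order and dendrite type.

Triads deserve a second visit, because there a retinal bouton contacts both the relay dendrite and an F2 bouton on that dendrite. If one of my retinal boutons synapses onto another, I have probably misnamed the recipient.

The basis for all this is thin mouse evidence, and other labs' experience is mixed. I'll score confirmed interneuron terminals blind to learn whether it applies in tree shrew. Any number she needs before screening will be described as putative retinal boutons that may include interneuron dendritic terminals.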